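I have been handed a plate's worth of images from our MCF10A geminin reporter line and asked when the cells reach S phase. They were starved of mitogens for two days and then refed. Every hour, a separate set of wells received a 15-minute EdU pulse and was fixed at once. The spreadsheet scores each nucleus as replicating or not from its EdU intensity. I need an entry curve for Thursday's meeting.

Do these times need shifting? They would if entry had been scored from the geminin rise, since in the first cycle after starvation that rise comes about an hour before detectable DNA synthesis. But these calls come from EdU itself, so they already measure the event I was asked about. The reporter plays no part in the scoring. I will check the EdU threshold against G1 background as usual, plot the positive fraction against hours since refeeding, and report when it climbs. The time axis stays as recorded.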